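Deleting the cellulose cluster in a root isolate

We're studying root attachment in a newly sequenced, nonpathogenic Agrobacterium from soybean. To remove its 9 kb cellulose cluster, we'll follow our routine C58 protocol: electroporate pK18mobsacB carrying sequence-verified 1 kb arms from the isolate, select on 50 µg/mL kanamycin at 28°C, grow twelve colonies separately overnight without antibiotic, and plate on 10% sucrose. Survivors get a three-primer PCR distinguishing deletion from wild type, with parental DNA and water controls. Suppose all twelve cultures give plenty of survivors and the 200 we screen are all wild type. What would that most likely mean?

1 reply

A true integrant with equal arms should resolve to deletion reasonably often. Unequal recombination can skew that, but none in 200 across twelve separate cultures would require a severe bias, and your arms come from the isolate itself and are sequence-verified. A lethal deletion would give this pattern, although cellulose synthesis is generally dispensable in Agrobacterium, and removing the entire cluster is unlikely to strand a toxic intermediate.

Failed sucrose counterselection is another candidate, given the plentiful survivors. However, cells that retained the integrated plasmid would carry the deletion junction as well as the intact cluster, so a three-primer assay would ordinarily show evidence of both. A faulty deletion reaction remains possible, since parental DNA cannot validate it, but nothing else points to that.

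All of these explanations assume the twelve starting colonies contained the plasmid, and the only evidence is growth on 50 µg/mL kanamycin. That concentration was inherited from C58. Your organism is a wild root isolate whose susceptibility you have not described, and such strains can carry aminoglycoside-modifying enzymes, tolerate the drug through low uptake or efflux, or readily throw resistant mutants. Integration of a suicide plasmid after electroporation is rare, so even slight background growth can outnumber real recombinants. Those colonies would have no sacB, would grow freely on sucrose, and would all be wild type. One failure thus explains both the abundance of survivors and their uniform genotype.

My reading is that the kanamycin colonies were probably never integrants, and that the result says nothing yet about whether the cluster is essential. I think this is considerably likelier than the alternatives, though it is unproven. Before screening more survivors, test the twelve original colonies by PCR for sacB, using the plasmid as a positive control. Also plate untransformed parent at the same cell density on a kanamycin series, which will tell you whether to repeat the selection at a higher concentration or change markers.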